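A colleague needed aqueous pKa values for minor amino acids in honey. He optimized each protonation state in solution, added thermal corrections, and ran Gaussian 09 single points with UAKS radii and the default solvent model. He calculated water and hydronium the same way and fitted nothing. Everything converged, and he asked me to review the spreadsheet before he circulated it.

These numbers come from cavities that never contain all the electron density, and his default, IEF-PCM, tends to leave them high. I recommended rerunning everything with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, specifying `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, and going no larger in basis.

Compensating for the escaped charge is essential, as D-PCM otherwise loses its edge of about 0.5–1 unit. His proton-transfer conversion stays pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). That edge is not widely established, so he should check proline and other knowns.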